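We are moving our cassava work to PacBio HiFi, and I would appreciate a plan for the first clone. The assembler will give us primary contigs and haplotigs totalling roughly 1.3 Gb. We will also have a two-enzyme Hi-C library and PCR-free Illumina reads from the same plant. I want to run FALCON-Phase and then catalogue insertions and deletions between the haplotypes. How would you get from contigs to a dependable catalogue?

Make sure that phasing keeps your sequence before you catalogue anything. FALCON-Phase sounds as though it only reassigns blocks, but coords2hp.py truncates contigs at their alignment ends. This can remove tens of megabases, including heterozygous sequence. The loss is known only in one cassava assembly from noisy reads, and whether HiFi assemblies share it is an open question.

1. Build a k-mer database from the Illumina reads and run Merqury on the input primaries and haplotigs together. Save their combined length, completeness and spectrum plot.

2. Run FALCON-Phase with default placement and mincing, and request unzip-style output. Pseudohaplotypes count shared sequence twice, which spoils the comparison.

3. Repeat the measurements with the same database. Account for unplaced haplotigs separately, since keeping ends does not address them.

4. Look at the k-mers present in the reads but absent from the assembly. Growth of the peak at about half the homozygous coverage means that heterozygous sequence has gone. Check whether the newly missing k-mers lie in the trimmed ends.

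5. If they do, edit coords2hp.py so that placement includes each haplotig's entire length, then rerun from placement onward and measure again. This can reduce the loss to a few megabases and leave completeness close to the input. Homozygous duplication may rise modestly with either script.

6. Align haplotigs to their expected primary contigs and call differences. Seek read support, such as about half the normal depth across a heterozygous deletion when reads are mapped to the haplotype that has the sequence. For rescued ends, require spanning HiFi reads, because retention does not settle their position or phase. State that the catalogue covers only regions with haplotigs.

Build the catalogue from the default run if it loses little or only redundant sequence. If it loses unique ends, use the edited run once their k-mers have returned.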